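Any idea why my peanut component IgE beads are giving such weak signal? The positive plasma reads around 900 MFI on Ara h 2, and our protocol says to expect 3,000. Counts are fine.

My best bet is too little active Ara h 2 on the beads, especially if this is a new coupling. If the same batch used to read 3,000, suspect the detection reagents or plasma first.

1. The coupling may be poor. Tris, glycine or carrier protein in the antigen competes for the beads, and damp EDC loses activity. Recouple with fresh EDC and carrier-free antigen in an amine-free buffer, trying 1, 5 and 10 µg per million beads.
2. Detection may be weak. Try fresh biotinylated anti-IgE at 1 to 4 µg/mL and fresh streptavidin-PE at 4 µg/mL.
3. The plasma may have changed. Thaw an untouched aliquot and confirm the lot and dilution, since 3,000 may apply to a different donor.
4. The reader may be on low PMT when the protocol assumes high, which cuts signal severalfold. Check this first because it takes only a minute.

To separate these, run old and fresh plasma with old and fresh detection reagents on one plate. Include a previous good bead batch, or check the coating with an anti-Ara h 2 antibody. Normal signal on the other components would point to the Ara h 2 beads. Ara h 2 is a sturdy protein, but if the beads have spent months at 4°C, compare a fresh coupling too. If that restores the signal, keep single-use bead aliquots at minus 80°C, after checking that one survives thawing.

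If everything checks out, try overnight incubation at 4°C or IgG depletion, since competing IgG can mask IgE, particularly after immunotherapy.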